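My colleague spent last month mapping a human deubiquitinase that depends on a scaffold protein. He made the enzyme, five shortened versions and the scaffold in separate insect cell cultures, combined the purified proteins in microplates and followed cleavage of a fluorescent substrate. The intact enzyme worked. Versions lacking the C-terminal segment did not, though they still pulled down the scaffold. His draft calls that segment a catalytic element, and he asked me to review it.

Most people would first add more scaffold or incubate for longer. That helps weak or slow binding, but may do nothing for an enzyme that needed the scaffold as a chaperone while it was being made. Such an enzyme can still appear in a pull-down, and its intact parent can reconstitute well because the tail helps it recover. Neither of his controls excludes this.

I advised him to co-express the scaffold with all six constructs. He should capture each complex through an N-terminal enzyme tag, discard aggregates by gel filtration and measure both subunits on a calibrated gel. The complexes then go on the same plate as his mixtures, with equal enzyme and saturating scaffold. Scaffold alone and a co-expressed catalytically dead mutant will reveal contaminating activity. Each rate is divided by the full-length rate from the same route.

If the short versions now work, the segment probably assists assembly or recovery, and his claim must go. If clean complexes remain inactive, his claim gains support. There is little precedent to say which is likelier.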